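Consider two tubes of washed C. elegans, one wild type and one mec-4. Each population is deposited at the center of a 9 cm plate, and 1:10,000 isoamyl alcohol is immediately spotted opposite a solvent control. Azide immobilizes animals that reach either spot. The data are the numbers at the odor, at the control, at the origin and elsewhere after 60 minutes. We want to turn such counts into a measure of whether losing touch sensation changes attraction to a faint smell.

Washed mec-4 worms clump for about 15 minutes. Wild type therefore gets 60 minutes of navigation, while mutants get roughly 45 in an aging gradient. This should depress their score, although the bias is unmeasured. Excluding worms at the origin cannot equalize exposure, so dispersal must precede the gradient.

Hence, plate both strains without odorant or azide, wait 15 minutes, and confirm separation. Add odorant and solvent, then azide 5 minutes later, since azide at the outset could trap wanderers. After an equal period exceeding 2 hours, calculate (odor − control) / (odor + control) from trapped worms alone, because counting stragglers penalizes slowness.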